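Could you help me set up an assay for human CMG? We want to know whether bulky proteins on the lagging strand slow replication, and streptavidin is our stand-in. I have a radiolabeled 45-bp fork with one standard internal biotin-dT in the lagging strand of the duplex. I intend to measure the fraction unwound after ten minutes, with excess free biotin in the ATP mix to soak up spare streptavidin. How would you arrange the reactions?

Most people would coat the fork, add helicase and read any drop as stalling. However, endpoint yield combines loading with translocation. With fly and yeast CMG on a short fork, pre-bound traptavidin can halve the yield by interfering at loading. Treat that as a risk for your human enzyme.

Fix the attachment first. Free biotin causes streptavidin to come off standard biotin-dT in duplex DNA without any helicase, which can mimic bypass. Order the fork with a PEG4 spacer, label the modified strand, and challenge the duplex alone with biotin at your assay's temperature and duration. Change the attachment if streptavidin still falls off.

Then load CMG onto bare fork with ATPγS, add streptavidin under conditions that saturate a pilot gel shift, and start with ATP plus biotin. The bound fraction should match a reaction lacking free biotin, showing that binding preceded unwinding.

Run streptavidin-free and streptavidin-first reactions alongside. If only pre-binding inhibits, attribute the loss to loading. If both orders inhibit, do a single-turnover time course and a melting assay before calling the block steric.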